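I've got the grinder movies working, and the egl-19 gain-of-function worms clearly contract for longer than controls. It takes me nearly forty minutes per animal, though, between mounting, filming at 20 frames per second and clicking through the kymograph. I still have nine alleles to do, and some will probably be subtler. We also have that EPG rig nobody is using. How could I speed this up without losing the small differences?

I'd move to the EPG rig. Your frames are 50 ms apart, whereas EPGs resolve spike timing to a few milliseconds and suit automatic detection.

1. Record intact young adults in Dent's saline with 10 mM serotonin, sampling at 2 kHz or more for two minutes. With practice, expect about ten minutes per animal.
2. Confirm your known egl-19 phenotype first, then run about 15 animals per allele with same-day controls.
3. Detect excitation (E) and relaxation (R) spikes with AutoEPG or a peak finder, spot-checking each genotype.
4. Compare per-animal median durations at similar pump rates.
5. Before calling an allele normal, hand-score E to the small, later r spike, which tracks the terminal bulb, as your movies do. E to R times the corpus and can miss bulb changes, though this may not apply to your alleles.

EPGs report electrical timing, so check by filming the interesting alleles and any with unclear r. If the rig proves troublesome, mount several worms per pad, crop the sensor to reach 100 frames per second if possible, and threshold the kymographs automatically.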